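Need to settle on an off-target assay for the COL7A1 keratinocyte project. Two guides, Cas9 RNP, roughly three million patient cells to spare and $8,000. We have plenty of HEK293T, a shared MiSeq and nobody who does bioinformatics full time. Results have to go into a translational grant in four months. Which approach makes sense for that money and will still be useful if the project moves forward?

I'd use GUIDE-seq in HEK293T plus computational prediction for discovery, then targeted sequencing in edited patient keratinocytes. Reviewers know the approach, and it saves your cells for the measurement that matters.

1. In weeks 1 to 6, run both guides as RNP in duplicate with a tag-only control, allowing roughly $3,000. Confirm tag integration before making libraries. If a guide is mutation-specific, 293T lacks its exact target, so include a positive control guide.
2. Meanwhile, predict sites with CRISPOR or COSMID, starting with up to three mismatches, and reserve about $1,500 for a core to run the analysis. Edit about a million keratinocytes under your intended conditions and bank matched unedited DNA.
3. In weeks 7 to 12, sequence the hits and predictions, typically a few dozen sites per guide, by rhAmpSeq or ordinary amplicons. Keep predicted sites that were negative in 293T, since GUIDE-seq can miss infrequent breaks and sites may rank differently in keratinocytes. Aim for 10,000 or more reads per site from at least 100 ng of DNA, and analyze with CRISPResso2. Allow about $2,500.
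4. Use the remainder to check large on-target deletions by long-range PCR, plus inversions by ddPCR if the guides are used together.

If nobody can take on the libraries, or tagging fails, get quotes for outsourced CHANGE-seq. It can use patient DNA and capture personal variants, but gives more candidates to validate. Otherwise, write it into the grant, since regulators will expect complementary discovery methods.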